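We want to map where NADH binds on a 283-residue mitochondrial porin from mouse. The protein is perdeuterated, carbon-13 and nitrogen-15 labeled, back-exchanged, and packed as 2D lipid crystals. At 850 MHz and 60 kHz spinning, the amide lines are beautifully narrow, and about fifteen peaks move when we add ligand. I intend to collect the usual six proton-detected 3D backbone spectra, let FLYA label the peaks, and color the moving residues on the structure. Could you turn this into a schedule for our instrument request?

Request time now for the six spectra plus one complete pair of linking experiments. Your map can show only assigned residues, and at this size the six may let FLYA assign about a quarter of the chain. Most of your moving peaks could remain nameless.

The likely cause is that these spectra group carbon shifts solely by their amide peak. Even narrow amides overlap in so long a chain, and similar carbon shifts then suggest several neighbors. Either pair below may roughly double coverage, whereas further spectra tend to add little.

1. Record (H)CANH on the ligand-free sample. Run short trials of the longer experiments to estimate their sensitivity and duration.

2. Complete the standard six.

3. If signal permits, record 4D (H)COCANH and (H)(CO)CACONH, considering nonuniform sampling. They tie each amide to its own CO and CA and to those of the preceding residue, so links rest on two shifts known to belong together. Otherwise, record 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which give the preceding and following nitrogens.

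4. Define the experiments in the FLYA library. Use tolerances of 0.07 ppm for protons and 0.4 ppm for heteronuclei, with ten runs, a population of 50 and 15,000 iterations.

5. Accept shifts agreeing in at least 80% of runs. Count only stretches of two or more residues, each with at least two assigned backbone atoms.

6. Rerun with subsets of the peak lists. The expected gain rests on limited experience, and this shows what your sample delivers. When coverage levels off, extend by hand.

7. Verify every automated stretch in the spectra, preferably the 4D pair, because a confident mistake could misplace the site.

8. Transfer the verified labels to the NADH spectrum, using (H)CANH on the bound sample for crowded peaks. Color unassigned residues separately so nobody reads them as unaffected.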